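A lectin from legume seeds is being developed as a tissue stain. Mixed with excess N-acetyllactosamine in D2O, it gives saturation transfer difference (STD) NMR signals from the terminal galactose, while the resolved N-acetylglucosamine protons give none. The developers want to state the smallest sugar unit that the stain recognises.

Saturation reaches nonexchangeable protons within about 5 Å of protein protons. Hydroxyl contacts are therefore unseen, and overlap hides others, so a silent neighbour may still contribute binding energy.

Since Kd scales as exp(ΔΔG/RT), losing 1.4 kcal/mol raises it about tenfold. Occupancy is [L]/([L] + Kd), so removing that neighbour can make weak binding undetectable.

Sufficiency must therefore be tested. Run methyl β-galactoside and the linkage isomer lacto-N-biose alongside the parent under matched conditions. If all three bind, galactose suffices. If only the parent binds, the neighbour and its linkage probably matter.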